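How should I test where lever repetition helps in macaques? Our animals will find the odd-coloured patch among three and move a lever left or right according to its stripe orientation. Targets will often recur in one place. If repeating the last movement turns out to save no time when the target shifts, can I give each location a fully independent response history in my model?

In human sparse colour search, responses from at least two trials ago help at other locations, even though the latest response barely does. Ageing memories conceivably lose their spatial precision. Whether your macaques show that transfer needs checking, and a null result one trial back won't settle it.

Get each animal's switch-minus-repeat benefit at changed locations for lag one and for lags 2–8 pooled. Keep independent histories only if both group confidence intervals exclude a meaningful gain. Failing that, fit distance-weighted, fully shared and independent histories to the whole sequence, and take the lowest AIC.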